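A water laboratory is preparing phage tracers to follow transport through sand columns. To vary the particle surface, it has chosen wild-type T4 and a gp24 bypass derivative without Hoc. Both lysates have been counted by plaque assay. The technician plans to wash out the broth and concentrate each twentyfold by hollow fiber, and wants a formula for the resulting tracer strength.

Plaques arise only from infectious particles, so titer C in volume V represents CV infectious units. If processing returns a fraction r of particles, and a fraction s of those remain infectious, then C₂V₂ = rsC₁V₁. Predicting a twentyfold rise assumes rs = 1, yet pore size guarantees nothing about s. Limited evidence indicates that pumped filtration lowers s when both gp24 and Hoc are missing. Prepare that tracer by gravity size exclusion. Pump it only if repeated pilots beside wild type show that recovery, C₂V₂/(C₁V₁), is sufficient.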